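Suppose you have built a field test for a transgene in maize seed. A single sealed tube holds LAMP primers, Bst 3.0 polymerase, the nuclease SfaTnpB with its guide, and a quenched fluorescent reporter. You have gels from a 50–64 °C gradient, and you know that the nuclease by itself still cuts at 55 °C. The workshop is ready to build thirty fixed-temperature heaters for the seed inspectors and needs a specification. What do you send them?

You may be tempted to send 55 °C, but that could buy you thirty useless heaters. A nuclease that works alone at that temperature can fall silent in the full mix, perhaps through heat damage, perhaps through excess amplicon. Your gels also push you too hot. Each activated nuclease cuts many reporters, so detection takes less DNA than a visible ladder does.

Before ordering, run complete reactions from 54 down to 42 °C in two-degree steps, with about 1,000 copies and matched blanks. Score fluorescence above the blank.

Next, feed the nuclease a fixed dose of heat-inactivated amplicon, alone and with primers, polymerase or both. If they suppress cutting, try one-third of the primers and about 30% less of the other LAMP reagents.

Then retest the cooler settings down to a few copies per microlitre. Take the one that reliably detects the least template with clean blanks. Expect about 48 °C for 40 minutes, although evidence across primer sets is thin. Because cooler reactions may misprime, check seed extracts and related non-targets against qPCR. Now you can write the specification.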